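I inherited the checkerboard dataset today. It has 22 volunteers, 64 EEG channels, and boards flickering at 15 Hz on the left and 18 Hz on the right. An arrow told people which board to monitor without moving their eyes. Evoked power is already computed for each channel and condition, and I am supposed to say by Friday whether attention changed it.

The left board should drive the right scalp hardest, but its attention effect could sit on the left. Taking peak channels, even from pooled conditions, could hide that. How often this happens is unclear, so I'll test everywhere and plot the difference beside the response.

For each board, I'll compute attended versus unattended paired t-values and sum adjacent, same-sign values passing p < .05. Then I'll randomly sign-flip volunteers' whole difference maps 2,000 times, keeping each largest absolute cluster sum. With two boards, my clusters must beat that distribution's 97.5th percentile.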